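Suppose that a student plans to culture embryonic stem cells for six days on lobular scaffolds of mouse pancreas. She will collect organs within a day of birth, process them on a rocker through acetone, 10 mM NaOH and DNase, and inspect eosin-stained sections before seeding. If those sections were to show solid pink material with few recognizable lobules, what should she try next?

The procedure subtracts one component of a composite and expects holes to appear in its place. A solid result has two explanations: the component is still there, or its surroundings have closed in. The second becomes likely when the surrounding material has little strength of its own.

Newborn pancreas does close in after NaOH treatment, probably because its matrix is too immature to stay expanded without cells. A student who took the density for leftover cytoplasm would prolong the alkali, exposing the matrix to more damage without recovering a single lobule. Staining distinguishes the explanations, because a collapsed scaffold has crowded, discontinuous laminin even where cell markers are gone.

She should begin again with fresh organs and strengthen them before any cells are lysed. The treatment is 5 minutes of rocking at room temperature in the crosslinker EDC, prepared fresh at 5 mM in 0.1 M MES, pH 4.7. After thorough rinsing, she can follow her original sequence, stopping the NaOH at transparency, roughly 20 minutes. Scaffolds crosslinked in this way keep their lobules and basement membranes and support viable stem cells for six days. She can seed once sections confirm open spaces and loss of nuclei, cytoplasm and E-cadherin.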